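A reagent introduced to follow a cellular process may take part in it. Fluorescent probes for the lipid PI3P, for example, occupy molecules that cells need to maintain their central recycling compartment. The compartment disperses even in dimly labeled cells, while cargo release looks normal. In general, apparent health does not establish that a measurement is passive.

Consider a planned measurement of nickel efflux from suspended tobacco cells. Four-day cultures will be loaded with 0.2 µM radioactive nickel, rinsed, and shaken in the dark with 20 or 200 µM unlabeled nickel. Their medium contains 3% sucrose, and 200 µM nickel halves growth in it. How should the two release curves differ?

Both curves depend on a substance that enters the system under study, where it may interfere without visible damage. Unlabeled nickel corresponds to the probe, and export to recycling. The mechanisms differ, since this reagent adds to a pool instead of sequestering it.

The stronger chase might give unchanged or slower release, understating export. Zinc can behave this way in sensitive bacteria, probably through overload, but plant cells must be tested.

Interpret each chase as a dose relative to tolerance. Begin with 20 µM, a tenth of the half-inhibitory concentration, and compare 60 and 200 µM. Determine total cellular nickel by mass spectrometry before and after. If nickel climbs steeply as label loss slows, treat that concentration as overload and work below it.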